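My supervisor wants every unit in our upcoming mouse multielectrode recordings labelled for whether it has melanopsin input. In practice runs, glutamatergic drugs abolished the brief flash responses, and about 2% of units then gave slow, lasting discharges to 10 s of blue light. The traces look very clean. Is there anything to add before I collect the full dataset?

Anatomy predicts nearer 5%, so you are probably missing cells whose melanopsin only boosts synaptically driven spiking. Ahead of drug application, compare two rod-saturating lights that look identical to cones but differ for melanopsin. Flag units firing more to the stronger melanopsin stimulus late in the step, without a like increase at its start. Pool these with your blockade positives as putative ipRGCs. Never demand both results, as the groups scarcely intersect. This has not worked consistently across labs, so measure false positives yourself using melanopsin knockouts.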